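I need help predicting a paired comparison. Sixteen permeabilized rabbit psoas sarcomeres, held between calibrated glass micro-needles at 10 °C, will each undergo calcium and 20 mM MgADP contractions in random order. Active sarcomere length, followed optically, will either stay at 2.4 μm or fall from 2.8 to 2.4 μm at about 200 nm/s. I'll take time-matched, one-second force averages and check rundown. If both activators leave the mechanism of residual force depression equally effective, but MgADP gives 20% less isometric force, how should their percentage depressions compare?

The percentage depressions should be about equal. Each is measured against the isometric force for its own activator, so an equally effective mechanism removes the same fraction. For illustration, 15% depression would take calcium force from 100 to 85 units and MgADP force from 80 to 68.

Unequal shortening could upset this, because depression grows with distance shortened and force depends on final length. With compliant needles, the weaker MgADP contraction would bend them less, so identical needle movements could produce different sarcomere lengths. However, you are specifying the active sarcomere length and following it optically. Both activators give 0.4 μm of shortening over about two seconds, and both end at the same 2.4 μm as their references. That leaves no systematic length difference to mimic an activator effect, while random order and time-matched averages protect against rundown bias.

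Expect a paired difference in percentage depression near zero, within measurement scatter, with the absolute force deficit about 20% smaller in MgADP.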